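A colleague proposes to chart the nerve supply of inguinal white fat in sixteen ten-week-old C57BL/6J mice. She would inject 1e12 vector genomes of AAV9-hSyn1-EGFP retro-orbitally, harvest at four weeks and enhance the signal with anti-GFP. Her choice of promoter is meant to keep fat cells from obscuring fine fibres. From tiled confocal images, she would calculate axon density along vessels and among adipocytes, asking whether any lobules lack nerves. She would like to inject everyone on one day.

The plan needs a pilot before those sixteen mice are committed. At this very dose, route and interval, AAV9-hSyn1 can label just a few axons in inguinal fat, leaving out those that contain tyrosine hydroxylase (TH) or CGRP. An innervated lobule could then look empty. Her anti-GFP step would not recover the missed fibres, and a clean background would say nothing about how many were missing. Labs do not all get the same result, so she should find out what her own batch does.

She should begin by injecting a few mice exactly as proposed, plus one with saline. At four weeks, she should co-stain their pads for GFP, TH and CGRP, using separable fluorophores. Imaging the saline pad at the same settings will show how much apparent signal is autofluorescence.

The scoring is the most important part. Both along vessels and among adipocytes, she should pick out TH-positive and CGRP-positive axons with the green channel hidden, then reveal it and record how much of each class carries reporter. Finding a few bright green fibres is not enough, since they could be all that the vector labels.

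If both classes are covered, she can keep hSyn1 and proceed. If either is missed, she should test AAV9-EF1α-EGFP, also at 1e12 vector genomes retro-orbitally, with the same wait and stains. Under these conditions EF1α labels both classes across the depot. It need not fill every axon, so any apparently empty lobule should also be read in the TH and CGRP channels. She should expect more non-neuronal fluorescence, but rank coverage above background, because she can trace around a bright adipocyte and cannot trace an invisible nerve.

Only if both promoters fail should she turn to troubleshooting the injection, titre and capsid. If EF1α reveals the classes that hSyn1 misses, she should inject the sixteen mice with EF1α.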